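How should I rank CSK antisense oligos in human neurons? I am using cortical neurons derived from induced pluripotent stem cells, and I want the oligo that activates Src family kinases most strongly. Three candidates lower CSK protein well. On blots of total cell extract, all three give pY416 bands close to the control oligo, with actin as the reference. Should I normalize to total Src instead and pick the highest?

Normalizing to total Src still mixes plasma membrane kinase, which CSK restrains, with internal kinase that may be unaffected. You could end up ranking noise.

Instead, treat chilled, intact cultures with sulfo-NHS-biotin and quench. Solubilize in Triton with phosphatase inhibitors, avoiding SDS, which would detach the kinases from their biotinylated partners. Keep some input and pull down the rest with streptavidin. Rank oligos by pull-down pY416 / input pY416, relative to the matched control, and inspect both signals. Support comes only from mouse neurons, so confirm the ranking across independent differentiations.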